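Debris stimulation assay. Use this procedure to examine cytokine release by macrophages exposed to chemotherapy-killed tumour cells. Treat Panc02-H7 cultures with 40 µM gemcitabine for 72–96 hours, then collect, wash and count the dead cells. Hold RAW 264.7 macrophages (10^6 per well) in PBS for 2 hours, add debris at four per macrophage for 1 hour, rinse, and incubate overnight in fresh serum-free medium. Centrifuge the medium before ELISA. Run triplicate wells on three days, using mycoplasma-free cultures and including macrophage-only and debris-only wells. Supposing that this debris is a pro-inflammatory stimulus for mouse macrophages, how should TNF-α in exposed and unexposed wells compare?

Macrophages that recognise an inflammatory stimulus activate NF-κB and MAP kinase signalling and begin secreting TNF-α within hours. One hour of contact at four dead cells per macrophage is enough to start this response, and bound or engulfed debris remains after rinsing. The overnight medium will collect the cytokine released.

RAW 264.7 is an immortalised line, so it is reasonable to ask whether the response could be a peculiarity of these cells. To change the expected result, the line would need to lack the relevant pathway or already be secreting at its maximum. In fact, it retains strong innate receptor signalling and readily raises TNF-α output well above its baseline. That baseline, along with any stress from PBS and serum withdrawal, is shared by exposed and unexposed wells. The size of the rise may differ from that in primary macrophages, but a stimulus that is pro-inflammatory for mouse macrophages should push both in the same direction.

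Washing the debris limits drug carry-over, centrifugation clears particles before the ELISA, and debris-only wells show whether the tumour material supplies any cytokine itself. Average the triplicates and compare conditions within each day, treating the three days as the independent repeats.

TNF-α should be clearly higher in debris-exposed wells than in macrophage-only wells, which should show a lower basal level, while debris-only wells should contain little or none.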